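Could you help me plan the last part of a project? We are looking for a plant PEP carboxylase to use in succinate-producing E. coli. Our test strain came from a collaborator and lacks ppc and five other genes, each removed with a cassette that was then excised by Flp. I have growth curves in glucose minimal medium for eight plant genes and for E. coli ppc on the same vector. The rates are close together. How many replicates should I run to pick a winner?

Closely spaced rates arise when enzymes are alike, when all supply more activity than the cell needs, or when a damaged host sets the pace. Six rounds of editing leave room for stray mutations or recombination between FRT scars, and the extra deletions may themselves slow growth. Your ppc control shares any such handicap, so replication cannot expose it.

Start by growing the undeleted ancestor alongside your ppc and empty-vector strains in the same minimal medium. Take each rate from the linear part of ln(OD) versus time, then divide the ppc rate by the ancestor's.

Expect some shortfall from plasmid burden and unnatural expression. If you reach only a third or so of the ancestral rate, however, make a fresh, scarless ppc deletion in a healthy parent, preferably your production background. Cure the editing plasmids, repeat the three controls, and test all eight genes again, including the apparent losers.

If rescue is good but rates remain bunched, assay carboxylase activity in extracts. Measure succinate and by-products before you name a winner.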